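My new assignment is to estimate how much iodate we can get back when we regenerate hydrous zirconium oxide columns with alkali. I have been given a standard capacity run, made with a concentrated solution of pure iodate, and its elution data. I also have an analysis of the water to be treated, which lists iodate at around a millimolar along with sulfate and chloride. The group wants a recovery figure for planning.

Above all, I must load fresh oxide with the water we will actually treat. Once the effluent settles at feed concentration, I will total the net iodate retained, rinse, strip with 0.1 M NaOH until release stops, and divide released by retained.

The capacity run cannot supply this figure, because its stubborn residue is neither a constant share nor a constant amount per gram. With less iodate and some sulfate, it mostly disappears. Sulfate may take those sites, though that is unconfirmed. I expect smaller uptake and almost full recovery, which I will check over several acid-reconditioned cycles.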